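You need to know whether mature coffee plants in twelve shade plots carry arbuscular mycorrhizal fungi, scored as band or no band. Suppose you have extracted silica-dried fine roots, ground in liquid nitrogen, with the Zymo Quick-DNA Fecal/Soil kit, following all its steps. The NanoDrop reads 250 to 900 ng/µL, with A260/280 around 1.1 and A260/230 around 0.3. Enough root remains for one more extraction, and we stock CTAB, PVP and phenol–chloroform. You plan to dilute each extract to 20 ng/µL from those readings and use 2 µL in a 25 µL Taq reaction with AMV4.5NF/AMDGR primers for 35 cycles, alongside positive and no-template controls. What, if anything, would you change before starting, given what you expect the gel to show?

Readings of 250 to 900 ng/µL are very high for a column extract of dried woody roots, and ratios of 1.1 and 0.3 show that much of the absorbance is not DNA. Coffee root phenolics or reagent carryover could explain them. The true concentrations are therefore unknown and probably far lower.

Diluting to a nominal 20 ng/µL means diluting between about 12-fold and 45-fold, largely according to contamination. If an extract really held 5 ng/µL, the largest dilution would deliver roughly 0.2 ng per reaction, and only a small share would be fungal. A multicopy ribosomal target and a short amplicon may still give a band after 35 cycles, but lightly colonised samples could drop out. That would be recorded as absence.

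Poor ratios do not by themselves mean that the PCR will fail. The full kit protocol includes inhibitor removal, and a tenfold dilution followed by 2 µL in 25 µL reduces whatever remains 125-fold. Silica drying and grinding in liquid nitrogen should have preserved and released adequate template. Re-extracting now with CTAB and phenol would spend the last roots on a problem that has not been demonstrated, and could carry over phenolics too.

Mature coffee is commonly mycorrhizal, so I expect bands in most or all plots. That makes a blank lane the result most in need of support, and a positive control in a separate tube cannot reveal inhibition by a root extract. These primers can also amplify some other fungi, so a band of the right size is presumptive evidence.

I would keep the extracts, PCR conditions and controls, save the remaining roots, and replace the NanoDrop-based normalisation with a uniform tenfold dilution. As one check, I would rerun any blank sample beside a duplicate spiked with a little positive-control DNA, treating a failed spike as inhibition and leaving that sample unscored. As the other, I would sequence a few bands to confirm that they come from arbuscular mycorrhizal fungi. I am very sure the concentration readings are unreliable, and reasonably confident that the existing extracts will give bands of the expected size in most lanes.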